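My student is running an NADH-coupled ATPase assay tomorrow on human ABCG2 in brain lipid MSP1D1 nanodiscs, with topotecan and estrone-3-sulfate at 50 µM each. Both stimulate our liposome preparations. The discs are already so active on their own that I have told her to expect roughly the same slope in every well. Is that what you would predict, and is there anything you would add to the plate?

I would expect a steeper slope with estrone-3-sulfate and a shallower one with topotecan. Fast basal turnover is not the enzyme's maximum, and the smaller substrate can still increase it. Topotecan probably makes ABCG2 close more slowly, giving a cycle that beats the sluggish empty cycle in liposomes but trails the rapid one in discs.

Include vehicle, Ko143 as an inhibitor control, and a dilution series of each substrate, with liposomes alongside. If topotecan lowers the rate, that remains compatible with its being transported. This prediction has a small evidence base, so repeat with newly assembled discs.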